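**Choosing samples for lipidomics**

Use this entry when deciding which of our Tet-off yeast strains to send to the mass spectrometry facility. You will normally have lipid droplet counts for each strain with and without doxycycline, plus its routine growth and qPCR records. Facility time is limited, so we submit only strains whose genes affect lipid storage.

The usual practice is to drop strains whose counts barely respond to doxycycline. However, promoter replacement may already have caused most of the defect, even with normal growth and qPCR.

1. Integrate a native-promoter copy into each strain, because rescue ties a defect to the gene.
2. Count droplets in the parent, conditional strain and add-back together, with and without drug, because only the parent defines normal.
3. Compare untreated counts first. Keep any strain that differs from the parent and is rescued, since its gene matters however little doxycycline adds.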